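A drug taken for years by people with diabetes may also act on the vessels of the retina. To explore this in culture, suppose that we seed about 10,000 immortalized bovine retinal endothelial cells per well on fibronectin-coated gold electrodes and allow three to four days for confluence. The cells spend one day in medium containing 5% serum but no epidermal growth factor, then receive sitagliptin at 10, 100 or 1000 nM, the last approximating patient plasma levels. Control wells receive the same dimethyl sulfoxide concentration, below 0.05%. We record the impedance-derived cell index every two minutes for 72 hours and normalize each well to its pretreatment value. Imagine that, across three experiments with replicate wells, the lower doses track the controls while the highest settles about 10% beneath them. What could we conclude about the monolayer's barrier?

The first thing I'd consider is what else can lower a cell index. It depends on electrode coverage as well as the seal between cells, so death or detachment could resemble leakier junctions. A fairly small bare area could account for 10%, because current passes readily through gaps.

However, the drug would have to cause that loss beyond anything in the vehicle wells. Sitagliptin at 1 μM is a clinically tolerated concentration, well below those usually needed to harm cultured cells, and your monolayers are established on fibronectin with serum present. Continuing toxicity would also tend to produce a progressive fall, whereas your trace settles. Cell loss is therefore an unlikely explanation, and an endpoint nuclear count would readily confirm that. The low DMSO concentration and three days of medium ageing are shared with the controls.

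The dose pattern limits what you can say about mechanism. Sitagliptin inhibits DPP-4 half-maximally at roughly 20 nM, so 100 nM should already block most activity. An effect confined to 1000 nM could require almost complete inhibition or involve another action. That leaves the target open without undermining the observed change.

I would conclude that sitagliptin at approximately patient plasma levels produces a small, sustained reduction in the monolayer's electrical barrier, with no detectable effect at 10 or 100 nM. The likeliest reading is a slightly leakier but still intact sheet. Report it as a roughly 10% lower normalized cell index relative to vehicle, since it doesn't translate directly into a permeability percentage. Tracer flux and junctional staining would show whether larger molecules pass and which contacts change, while harm to patients' retinas remains beyond what this culture can establish.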